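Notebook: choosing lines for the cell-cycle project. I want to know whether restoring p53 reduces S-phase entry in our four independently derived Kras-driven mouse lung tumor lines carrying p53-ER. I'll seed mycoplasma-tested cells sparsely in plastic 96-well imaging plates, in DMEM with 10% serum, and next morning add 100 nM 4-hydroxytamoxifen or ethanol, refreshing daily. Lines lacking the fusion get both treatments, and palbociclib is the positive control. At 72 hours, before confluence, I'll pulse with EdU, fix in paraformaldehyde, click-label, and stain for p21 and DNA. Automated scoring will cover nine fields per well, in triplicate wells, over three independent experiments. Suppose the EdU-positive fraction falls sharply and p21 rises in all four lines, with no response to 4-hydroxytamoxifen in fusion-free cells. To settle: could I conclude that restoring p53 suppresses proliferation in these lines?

The EdU-positive fraction measures how many of the attached cells were making DNA during the pulse. A sharp fall could reflect p53-driven arrest, but it could also arise from drug toxicity, crowding, failed labeling or selective loss of cells, so each alternative needs weighing.

If the fusion did nothing, any effect of 4-hydroxytamoxifen through endogenous estrogen receptors or general toxicity should also appear in fusion-free cells. Their lack of response at this modest dose argues against that explanation, and ethanol controls cover the solvent. Agreement among four independently derived lines makes a clonal peculiarity unlikely. Weak estrogens in serum or phenol red might cause some basal fusion activity, but that would tend to narrow the difference between treatments.

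Contact inhibition and exhausted medium are improbable in subconfluent cultures refreshed daily, and both would affect the faster-growing vehicle wells first. Mycoplasma, which can disturb nucleoside labeling, has been tested for. Vehicle wells show that the click reaction works, while palbociclib shows that the assay can detect arrest. Reduced EdU uptake alone would not explain the rise in p21, a direct p53 target that inhibits the kinases needed for S-phase entry. Some cells might die and detach, but the remaining population would still be replicating less, and the claim does not require death to be absent.

The remaining issue is scope. Growth on plastic in serum supplies stresses that can activate restored p53, so the same cells might respond differently within a lung tumor. That would undermine a claim about tumors in mice, but the question concerns cultured lines being chosen for a cell-cycle project. Likewise, one measurement at 72 hours cannot establish permanent arrest or dependence on p21, and neither is being asserted.

Given the supposed results, the risk of a misleading interpretation is low. It can be concluded with high confidence that restoring p53 suppresses proliferation in these lines under the tested conditions, and the experiment should go ahead as planned.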